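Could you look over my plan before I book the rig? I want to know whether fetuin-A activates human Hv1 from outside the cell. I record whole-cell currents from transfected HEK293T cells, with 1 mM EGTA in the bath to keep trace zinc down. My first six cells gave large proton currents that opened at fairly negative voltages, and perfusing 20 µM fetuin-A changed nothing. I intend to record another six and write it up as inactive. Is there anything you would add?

Calling fetuin-A inactive now could be a false negative. In HEK293T cells, external EGTA or EDTA alone moves the half-activation voltage (V½) by roughly −40 mV, which can leave even albumin, a known activator, with no further effect. More cells in that bath will not help.

1. Above all, change the bath. Use 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without chelator or added divalent ions. Fill pipettes with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

2. Put 1 mM EGTA in a separate aliquot. Compare plain bath, fetuin-A, EGTA and both together at matched pH to see how much is masked.

3. Hold at −60 mV and give 1.5 s steps up to +60 mV every 10 s. Calculate G = I/(V − Vrev), where Vrev is the reversal potential, and fit G = Gmax/[1 + exp(−zF(V − V½)/RT)]. Use 500 µM albumin in plain bath as a positive control.

4. If fetuin-A works, try H140A, which binds zinc about 30-fold more weakly. An undiminished response argues against simple zinc removal.

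5. Look for a specific contact by mutating the S3–S4 loop or swapping it with that of an unresponsive homolog. Be cautious with H193, which also coordinates zinc.

6. Confirm association by FRET or single-molecule colocalization, with an unrelated protein of similar mass as the negative control. Association can persist in EGTA even when the gating effect is gone.

An effect that disappears in EGTA fits either metal removal or saturated gating, and a shift in plain bath does not prove binding. How chelators move gating is unresolved, so let steps 4 to 6 carry any claim about mechanism, and allow that metal removal may contribute. Repeat step 2 whenever you change protein or cell type.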